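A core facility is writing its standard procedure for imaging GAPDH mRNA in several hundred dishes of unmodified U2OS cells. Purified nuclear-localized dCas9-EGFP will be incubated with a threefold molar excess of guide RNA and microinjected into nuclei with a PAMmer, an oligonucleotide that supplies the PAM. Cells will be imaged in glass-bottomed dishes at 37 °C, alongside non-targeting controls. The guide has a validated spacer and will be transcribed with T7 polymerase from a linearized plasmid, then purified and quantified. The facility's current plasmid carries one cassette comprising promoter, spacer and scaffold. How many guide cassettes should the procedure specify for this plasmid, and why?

It helps to begin with why anyone puts several guide cassettes on a plasmid. When guides are made inside cells, their supply can limit how much Cas9 is loaded, and extra copies can raise that supply. Different guides may also be combined to gather many fluorescent proteins on one target. We can check whether either reason applies here.

In this procedure the plasmid never enters the U2OS cells. It is only a template in a tube, where T7 polymerase copies it many times. The RNA is then purified, measured and mixed with protein at a threefold excess. That mixing step sets the amount of guide each cell receives for a given injection, so extra cassettes would not improve loading.

Several hundred dishes may sound like a supply problem, but a small transcription reaction typically gives tens of micrograms of guide, roughly a nanomole. Each nucleus receives much less than a picolitre. Even allowing for the far larger volume left in needles, a few ordinary reactions should cover the work.

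Brightness is a separate matter. One guide places at most one EGFP on each transcript, which suits viewing the overall distribution of an abundant message such as GAPDH against the non-targeting controls. Repeating the same cassette would add no binding sites to that message.

Finally, think about how the transcript ends. The polymerase runs off the cut end of the DNA, so one cassette followed by the cut gives a guide of defined length. With cassettes in tandem, upstream promoters would produce overlong RNAs unless every unit were cut apart, and repeats make plasmids less stable.

Specify one cassette, and keep the current plasmid. Guide dose is set by the measured RNA mixed with dCas9-EGFP, and a single cassette supplies plenty of correctly sized guide. I am confident that no change is needed.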